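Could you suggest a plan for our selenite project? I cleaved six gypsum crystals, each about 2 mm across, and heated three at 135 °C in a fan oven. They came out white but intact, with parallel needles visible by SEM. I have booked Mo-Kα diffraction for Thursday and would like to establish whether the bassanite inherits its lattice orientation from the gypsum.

Grind one of your unheated crystals now. Expect the intact pieces to give powder rings on Thursday, because their parallel needles represent only the surface. Water apparently stays trapped inside, whatever the fan does, dissolving gypsum and precipitating randomly oriented bassanite. Tiny grains let it escape, but grinding after heating cannot restore lost orientation.

Pass the ground gypsum through a 35 µm sieve, weigh it, and heat it uncovered at 130 °C for one hour. Divide the percentage mass loss by 15.7 to estimate conversion, and store the product under dry nitrogen.

Disperse it in absolute ethanol onto carbon-coated TEM grids and take brief diffraction exposures at several positions on several grains. Single-crystal bassanite spots from a porous grain that began as one crystal support inheritance. Index everything, since the beam can produce anhydrite and CaO.

Use Thursday to collect pole figures for comparison, rotating fully in 5° steps. The size at which orientation is lost is unknown, so finding it would take a thickness series measured by one technique.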